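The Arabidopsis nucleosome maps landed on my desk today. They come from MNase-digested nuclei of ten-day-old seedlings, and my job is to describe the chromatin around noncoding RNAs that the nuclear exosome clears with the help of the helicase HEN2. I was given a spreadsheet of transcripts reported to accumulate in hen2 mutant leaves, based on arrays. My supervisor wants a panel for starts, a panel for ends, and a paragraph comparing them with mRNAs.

This spreadsheet records a response in another tissue, measured on another platform. If I average it as it stands, any rows that behave like ordinary transcripts in seedlings will add their own chromatin pattern. A deep trough in a few rows looks just like a shallow trough in all of them. I need to find out which rows respond to HEN2 loss here.

First, I need replicated, strand-specific RNA-seq of wild-type and hen2 seedlings matching ours. I will express coverage per ten million mapped reads, take replicate means, and work out (hen2 + 1)/(wild type + 1) along each transcript. Roughly a doubling or more, held along its length, counts as confirmation.

Second, I would like an independent annotation from a hidden Markov model of the ratio, tuned for long runs. I will strip out snoRNAs, snRNAs, rRNAs and genotype artefacts, then merge neighbouring same-strand fragments. The 450 bp starting gap is a yeast value, so RT-PCR should guide mine. I will reject calls below 100 nucleotides or in the weakest third of nonzero mutant coverage, and pair the rest with rows at 25% or more overlap of either length.

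Third, I will compare depth and fold change across the two groups. Plenty of reads with no increase counts against a row, though it cannot prove the RNA stable. Too few reads leaves the question open.

Fourth, and most important, each panel gets separate lines for the whole spreadsheet, confirmed rows and unconfirmed rows, plus mRNAs and stable noncoding RNAs. Windows will span 500 bp without rescaling. My paragraph will describe confirmed rows and claim nothing that sits mainly in the others. For surviving troughs, I will inspect nearby genes and digestion bias.

Finally, I will vary the threshold, consult independently mapped ends, and try another accession if available. Ragged ends can hide depletion. The evidence behind this concern is limited and comes from yeast, so my split curves must show whether it matters in plants.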